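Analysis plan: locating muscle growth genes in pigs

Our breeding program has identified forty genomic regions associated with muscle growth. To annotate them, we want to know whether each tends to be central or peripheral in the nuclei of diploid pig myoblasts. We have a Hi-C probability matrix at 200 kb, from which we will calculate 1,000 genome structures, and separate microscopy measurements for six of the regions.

Hi-C averages over cells whose chromosomes have different neighbors, spreading positional information across countless infrequent contacts. Together these are essential, so filtering at 0.01, or even 0.008, distorts radial positions.

We will lower the interchromosomal cutoff stepwise to about 0.002, separately from the intrachromosomal cutoff, reassigning contacts and optimizing to convergence at every step. This deliberately preserves contacts expected in merely two structures (1,000 × 0.002). Because the value derives from idealized fibroblast simulations, we will verify the predicted positions against our microscopy, which will remain unfitted.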